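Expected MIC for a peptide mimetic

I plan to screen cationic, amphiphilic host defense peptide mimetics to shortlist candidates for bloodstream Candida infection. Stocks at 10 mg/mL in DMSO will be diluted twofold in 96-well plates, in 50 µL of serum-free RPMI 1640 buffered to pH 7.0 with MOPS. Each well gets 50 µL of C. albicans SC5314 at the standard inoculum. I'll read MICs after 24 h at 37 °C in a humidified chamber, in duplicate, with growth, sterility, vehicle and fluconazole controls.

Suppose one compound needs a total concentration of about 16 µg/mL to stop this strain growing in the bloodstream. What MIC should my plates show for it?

Broth microdilution works well for drugs like fluconazole, which stay dissolved and mostly unbound, so a concentration in RPMI means much the same as one in plasma. Your compounds probably lack that property. Their hydrophobic faces and positive charges favour binding to albumin, lipoproteins and blood cells. Your 16 µg/mL includes all that bound material, whereas the plate has no serum to compete with the yeast. Just 50% binding would shift the MIC by one dilution, and 75 to 95% is plausible for this class.

Adsorption to polystyrene works the other way, removing compound and raising the apparent MIC. It could offset some of the difference, but it would have to match the whole binding effect of blood to cancel it, which is unlikely for a strongly bound compound.

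I would expect your plates to read below 16 µg/mL, roughly 1 to 4 µg/mL if binding is in that range. The exact value cannot be derived without measuring the serum shift, and because that shift varies between compounds, your ranking could mislead too. Before shortlisting, run parallel MICs in low-binding plates with and without 50% serum, including a serum growth control, and confirm endpoints by plating because serum promotes filamentation.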